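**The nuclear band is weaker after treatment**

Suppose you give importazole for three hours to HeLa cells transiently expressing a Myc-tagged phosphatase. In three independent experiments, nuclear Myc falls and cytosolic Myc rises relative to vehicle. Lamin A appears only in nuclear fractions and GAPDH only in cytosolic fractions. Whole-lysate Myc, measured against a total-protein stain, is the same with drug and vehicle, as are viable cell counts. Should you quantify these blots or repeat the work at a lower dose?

**Likely explanation.** The phosphatase has shifted from the nucleus to the cytosol, as expected when import is impaired.

**When to be cautious.** A weaker nuclear band can mislead when treatment also changes how much protein is present. In transiently transfected human cells, three hours of importazole can reduce both the nuclear and cytosolic bands of a tagged protein. Interpreting that pattern requires a non-nuclear control with the same tag and a comparison of proportional losses. The effect on totals differs between labs, so check whole lysate for each new construct or treatment condition.

**Why the usual reading holds.** Your lysates already show an unchanged total. The markers show clean fractions, and the cytosol gains signal as the nucleus loses it. There is no general decline to correct. A lower dose would be worth trying if totals or viability had dropped sharply, but neither has.

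**Action.**

1. Select exposures in which the bands lie within the linear range, and subtract local background.
2. Divide each nuclear Myc value by its lamin A value, and each cytosolic Myc value by its GAPDH value.
3. Express each treated value relative to the vehicle value from the same experiment.
4. Plot all three experiments with their mean and spread. The percentage changes need not be equal and opposite, because the compartments may start with different amounts of phosphatase.
5. Show the whole-lysate blot and fraction markers beside the plot, so readers can see the basis for your interpretation.
6. If you later want drug-free evidence for the receptor involved, importin β1 co-immunoprecipitation and imaging of poorly binding mutants are workable options.

Keep the present dose, quantify the blots you have, and report that importazole redistributes the phosphatase toward the cytosol.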